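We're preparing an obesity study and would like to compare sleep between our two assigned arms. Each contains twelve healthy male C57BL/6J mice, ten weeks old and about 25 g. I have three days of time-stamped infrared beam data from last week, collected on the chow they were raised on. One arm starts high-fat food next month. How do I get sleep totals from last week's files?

Use the standard rule. Score every stretch of at least 40 seconds without a beam break as sleep, sum those stretches per mouse for each light phase, average across days, and compare the arms.

This scoring becomes unreliable with obesity or a recent diet switch, when it can miss extra sleep. Your recordings come from lean mice on their usual chow, where agreement with EEG is about 90%, so go ahead and report the totals as estimated sleep. Plan on EEG/EMG if you compare sleep after high-fat feeding begins.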